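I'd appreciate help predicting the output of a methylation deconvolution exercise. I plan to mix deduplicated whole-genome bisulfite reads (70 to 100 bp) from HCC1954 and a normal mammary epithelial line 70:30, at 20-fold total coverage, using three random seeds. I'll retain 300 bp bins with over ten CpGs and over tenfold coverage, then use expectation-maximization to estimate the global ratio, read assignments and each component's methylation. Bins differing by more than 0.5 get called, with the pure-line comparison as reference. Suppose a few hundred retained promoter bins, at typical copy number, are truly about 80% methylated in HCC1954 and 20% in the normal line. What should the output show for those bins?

I'll start with what this kind of deconvolution relies on. It was designed for tumour and normal mixtures with unequal proportions and several CpGs per read, so that reads can be sorted by methylation. These bins fit that description, and mixing reads at typical copy number should keep their local ratio near 70:30.

Is the minor component sampled well enough? Twentyfold coverage of 300 bp means roughly 70 reads, about 21 of them normal. With three or four CpGs each, I get roughly 75 normal and 170 tumour observations. That gives a standard error on the difference of about 0.055, or perhaps 0.07 to 0.1 with uncertain assignments and correlated CpGs. The true difference of 0.6 clears the cutoff by 0.1, so noise should lose a minority of bins, especially near tenfold coverage, while leaving most called.

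The model also assumes that each line is fairly uniform within a bin. If 80% methylation meant that 80% of molecules were fully methylated and the rest unmethylated, it would sort reads by state rather than origin, pushing estimates toward 100% and 0%. Some promoters may lean this way, but that would exaggerate their difference and preserve the call.

I therefore expect a global ratio close to 70:30, with these bins estimated near 0.8 in the major component and 0.2 in the minor one. Most, roughly 80 to 90%, should be called hypermethylated in HCC1954, in agreement with the pure-line reference, and the borderline misses will vary between seeds.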